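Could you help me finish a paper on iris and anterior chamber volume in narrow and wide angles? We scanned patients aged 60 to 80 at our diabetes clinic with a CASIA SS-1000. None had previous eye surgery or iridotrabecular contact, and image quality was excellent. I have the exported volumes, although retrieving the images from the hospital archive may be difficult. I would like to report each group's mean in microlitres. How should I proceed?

Most people would simply average the exports, but that understates the iris by roughly 7-10%. Even on excellent images, the software tends to miss the dim root and the pupil edge. Request the images for both groups, extend each slice's iris outline to the ciliary body junction and pupil margin, and recalculate after a second reader's check. Failing that, with comparable SS-1000 software, add about 3-3.5 µL per iris and take about 1% off the chamber. Call these estimates, and check whether your conclusions survive iris additions of 0-8 µL.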